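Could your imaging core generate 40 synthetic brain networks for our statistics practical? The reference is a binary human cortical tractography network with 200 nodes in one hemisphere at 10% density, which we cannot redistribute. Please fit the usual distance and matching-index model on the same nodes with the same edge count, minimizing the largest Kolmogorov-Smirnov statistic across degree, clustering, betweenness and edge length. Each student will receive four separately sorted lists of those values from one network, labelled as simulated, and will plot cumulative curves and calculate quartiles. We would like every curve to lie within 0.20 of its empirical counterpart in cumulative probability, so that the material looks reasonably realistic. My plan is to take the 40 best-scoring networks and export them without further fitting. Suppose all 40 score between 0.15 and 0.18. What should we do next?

The Kolmogorov-Smirnov statistic is the largest vertical distance between two cumulative curves, and the fitting score is the largest of four such distances. A network scoring 0.18 therefore has its degree, clustering, betweenness and edge length curves all within 0.18 of their empirical counterparts at every value. A good fit on three measures cannot conceal a bad fit on the fourth, as it could with an average. The score tests exactly the requirement that was set.

It does leave out where the values lie in the brain. A synthetic network can have a realistic degree distribution while placing its hubs in the wrong regions, or pairing degree with clustering in an unrealistic way. That would matter if students were mapping hubs or correlating measures across nodes. They will instead receive separately sorted lists, which retain neither location nor pairing, and their cumulative curves and quartiles depend only on the distributions that were fitted.

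Choosing the best 40 makes their scores an optimistic guide to the model's typical output, but no claim about typical output is being made. These particular networks are the product, and each has been measured against the reference. Likewise, tied degrees and dependence among nodes would complicate a significance test, but they do not invalidate the statistic as a distance. Quartiles and extreme values may differ noticeably from the real ones, since the tolerance applies to cumulative probability, and that is acceptable for material labelled as simulated. Each student will have 200 values for each nodal measure and 1,990 edge lengths, which is plenty for the exercise, without receiving the reference network's connections.

All 40 networks meet the stated tolerance, and this follows from the definition of the score, so there is very little uncertainty about it. Further fitting would spend the core's time improving something already adequate for the practical. The next step is to export the four sorted lists from each network, label them as simulated and hand them out.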